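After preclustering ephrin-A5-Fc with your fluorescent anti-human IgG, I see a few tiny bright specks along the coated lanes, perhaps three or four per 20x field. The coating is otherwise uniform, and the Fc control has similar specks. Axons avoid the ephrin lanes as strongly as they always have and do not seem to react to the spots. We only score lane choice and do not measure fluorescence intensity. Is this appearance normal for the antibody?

Yes, a few tiny bright specks are normal with a preclustered fluorescent antibody, and you can carry on as you are. They are most likely small aggregates, either from the antibody stock or formed as it crosslinks the Fc proteins. Their presence in the Fc control shows that they are not specific to ephrin-A5. With an otherwise uniform coating and unchanged avoidance, three or four per field will not affect lane choice scoring, so there is no reason to repeat experiments or exclude those fields.

If you would like cleaner images for a figure, these steps usually help:

1. Spin the antibody stock at 10,000 to 15,000 g for 5 to 10 minutes at 4°C and pipette from the top. Do this before clustering, since spinning or filtering the finished mixture could remove active complexes.
2. Make the clustered mixture fresh and mix it gently, keeping your current ratio and incubation time because they determine its activity.
3. Store the antibody in the dark as the datasheet directs, and avoid repeated freezing and thawing.

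It would only be worth investigating if the specks became much larger or more numerous, the lanes turned patchy or dim, or avoidance weakened. In that case, try a fresh antibody aliquot first. A saved image of today's lanes, with its exposure settings, will make a handy reference when you change lots.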